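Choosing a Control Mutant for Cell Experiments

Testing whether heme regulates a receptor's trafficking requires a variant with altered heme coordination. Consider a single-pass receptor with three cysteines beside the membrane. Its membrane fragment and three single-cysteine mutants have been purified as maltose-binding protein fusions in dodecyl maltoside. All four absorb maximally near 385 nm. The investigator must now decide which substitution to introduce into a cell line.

A hasty reading would discard all three substitutions as ineffective. Detergent can remove a cysteine ligand without releasing heme, making the wild type resemble its mutants. Before choosing, repurify the wild type in fresh Triton X-100, using 1% for extraction and 0.1% afterward. If bands near 370 and 450 nm appear, suggesting two thiolates, rescreen the mutants in Triton and select one that loses this pattern. Report both detergents. The effect is sparsely documented and does not affect every protein, and neither spectrum establishes coordination in cells.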